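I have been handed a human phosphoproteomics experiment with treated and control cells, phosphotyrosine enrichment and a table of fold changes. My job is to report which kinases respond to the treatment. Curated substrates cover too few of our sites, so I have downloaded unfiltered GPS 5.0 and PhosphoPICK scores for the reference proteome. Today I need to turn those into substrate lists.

My instinct is to keep only the best scores, but what I need is lists that differ between kinases. If several models favour the same sites, trimming discards exactly what distinguishes them. GPS tyrosine lists do grow more alike between the 15% and 4% false-positive rates, even across distant families. Training on well-studied sites might explain it, though that isn't established.

So I'll restrict to known phosphosites and try all three stringencies, keeping predictors and kinase classes apart. For each pair I'll divide shared sites by sites in either list, then count kinases with any partner at roughly 0.5 or above. A network of those pairs will show whether they cross families.

I also want to know whether sites listed in more databases attract more kinases at high stringency. Kolmogorov-Smirnov tests between adjacent listing counts will check that.

I'll start GPS at 15% and PhosphoPICK at medium or high, then keep whichever settings overlap least while covering enough sites. Kinases I can't separate will be reported together, and I won't mistake separation for accuracy.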